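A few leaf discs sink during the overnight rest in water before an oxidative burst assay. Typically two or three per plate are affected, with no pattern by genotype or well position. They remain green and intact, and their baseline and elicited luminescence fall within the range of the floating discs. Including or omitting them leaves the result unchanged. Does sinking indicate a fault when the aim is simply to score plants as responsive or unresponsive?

No, a few sinking discs do not indicate a fault. Yours are green and intact, behave like the floating discs and make no difference to the result, so keep them in and carry on scoring as you are.

Discs float mainly because of air between their cells, helped by a water-repellent surface. Overnight, water can enter through the cut edge and replace enough air to sink one, especially if it was squeezed or pushed under during transfer. That tissue can still respond perfectly well, as your readings show. With no pattern by genotype or position, there is also no sign of bias.

There is no need to repeat any plates or change the protocol. Just record that sunken discs are retained unless visibly damaged, so that everyone scores them alike. When you remove the overnight water, keep the pipette tip against the wall of the well, since a disc on the bottom is easier to spear.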